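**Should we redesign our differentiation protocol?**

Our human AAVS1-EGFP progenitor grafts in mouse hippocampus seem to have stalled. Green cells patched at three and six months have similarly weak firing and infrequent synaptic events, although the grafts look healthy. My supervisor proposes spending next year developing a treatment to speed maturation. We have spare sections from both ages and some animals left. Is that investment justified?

**Best answer**

Each dataset was filtered by which cells were still green on recording day. Even AAVS1 reporters can fade as progenitors turn into neurons. If cells drop out of view as they mature, you could sample the youngest cells at both ages and see a plateau in a graft that is progressing.

Only qualitative observations support this explanation, but checking costs far less than a year.

Stain both sets of sections for human nuclear antigen, NeuN and DCX. Select human neurons with EGFP concealed, then ask which would have been patchable by their own fluorescence, calibrated to live tissue. Skip anti-GFP. A visible fraction that declines with age, or is lowest in mature cells, undermines your comparison.

Then record dark cells, using a fill and later staining to establish that they are human neurons. For each age, the proportion with input equals the visible fraction times its proportion with input, plus the hidden fraction times its own. You may need fresh three-month grafts.

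If almost all neurons stay green, or the combined estimate remains flat and low, a maturation treatment becomes reasonable. Human neurons can simply be slow.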